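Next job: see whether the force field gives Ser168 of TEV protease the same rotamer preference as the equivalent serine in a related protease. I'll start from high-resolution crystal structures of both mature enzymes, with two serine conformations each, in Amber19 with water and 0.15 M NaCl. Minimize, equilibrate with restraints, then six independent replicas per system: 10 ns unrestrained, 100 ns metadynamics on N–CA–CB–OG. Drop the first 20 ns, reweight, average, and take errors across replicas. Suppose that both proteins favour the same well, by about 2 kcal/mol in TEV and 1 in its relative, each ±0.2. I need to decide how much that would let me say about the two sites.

One thing that could bias both numbers is memory of the crystal. Restraints preserve packing-induced contacts, and 10 ns won't relax every loop. However, you also discard 20 ns of metadynamics, and local hydrogen bonds and waters generally rearrange within picoseconds to nanoseconds. The torsional barrier itself is driven by the bias. To reverse the preference, a slower rearrangement would need to shift the balance by 1–2 kcal/mol. Replicas could all miss such a motion, but with high-resolution starting structures and a small side chain, nothing here particularly suggests one. Stable estimates over time and agreement between starting rotamers would be adequate reassurance.

The preparation could also do more than intended. Salt at 0.15 M mainly screens charges and should barely affect a neutral hydroxyl. Neighbouring protonation states and retained ligands matter more, since one changed hydrogen bond can be worth roughly 1 kcal/mol. Provided you treat these consistently in both proteins, they simply define the states being compared.

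You can therefore say that the force field favours the same rotamer at both sites, and more strongly in TEV. The difference is about 1.0 ± 0.3 kcal/mol, assuming those are independent standard errors, so it is reasonably resolved, though less firmly than the shared preference. Near 300 K, the ratios between the two wells are roughly 30:1 and 5:1, or minor populations of about 3% and 16%. That answers your question for these mature structures under this force field. It doesn't by itself establish the real solution populations or a functional difference.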